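Four hours after an inflammatory challenge, a mouse's blood stem cells carry much less of the surface protein CD201. They remain in the marrow, but an instrument told to recognise them by that protein overlooks them.

Stimulated macrophages escape measurement differently. Normal ones rupture and stop adding to a well's oxidant signal, so they can appear no more responsive than mutants that stay whole. Both assays lose sight of cells because those cells responded.

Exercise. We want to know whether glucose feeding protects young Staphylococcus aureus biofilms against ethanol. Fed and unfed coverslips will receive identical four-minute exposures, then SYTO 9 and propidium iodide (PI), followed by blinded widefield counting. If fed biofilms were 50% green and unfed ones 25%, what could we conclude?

Solution. The response being measured could again abolish its own indicator. PI depends on nucleic acids as stem cell recognition depends on CD201, and bacteria, like macrophages, can spill their contents. More spillage in fed biofilms could masquerade as protection.

SYTO 9 also stains the cell periphery, and PI does not compete it off. Apparently emptied cells can form green rings that widefield scores as live. Assuming little extracellular PI staining, the green percentages are survival ceilings and the red ones damage floors, so protection is unproven.

Because laboratories' findings vary, check both groups' green cells by structured illumination and reclassify hollow rings as damaged. Claim protection only if the difference remains and colony counts agree.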